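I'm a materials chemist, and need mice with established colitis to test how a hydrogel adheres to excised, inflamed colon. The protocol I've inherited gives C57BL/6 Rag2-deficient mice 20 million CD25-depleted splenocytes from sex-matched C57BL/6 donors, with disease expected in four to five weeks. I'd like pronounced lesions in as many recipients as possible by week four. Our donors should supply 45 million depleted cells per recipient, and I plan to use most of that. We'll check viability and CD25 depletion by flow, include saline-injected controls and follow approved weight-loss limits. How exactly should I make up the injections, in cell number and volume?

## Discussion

The tempting assumption is that doubling the cells will bring on colitis sooner. Physically, 40 million or so is manageable intraperitoneally, although a dense suspension needs more care intravenously. Your donors are matched for strain and sex, so graft-versus-host disease isn't a concern either. What matters more is how the cells affect one another after they arrive.

This model works because a Rag2-deficient mouse has no T cells of its own. The transferred ones find abundant survival signals and gut bacterial antigens, divide rapidly and become inflammatory as they do so. A larger inoculum fills that space sooner, and the cells compete, so each divides less. Disease therefore needn't increase with dose, and crowding can restrain it.

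Then there is what depletion leaves behind. Some regulatory T cells carry little or no CD25, so they will get through even when your flow check looks clean. Activated neighbours supply interleukin-2, which lets them regain CD25 and expand. Doubling the dose leaves their starting proportion unchanged, but gives you twice as many in an animal where the inflammatory cells have less room to outgrow them. I can't be sure where the response turns over in your colony, but milder or later colitis is a real risk, and you have no evidence of a gain to set against it. Saline controls wouldn't tell you that the dose was responsible.

I would keep to 20 million viable depleted cells in 200 µL of sterile PBS per mouse. Wash them, pass them through a 40 µm strainer and adjust to 100 million live cells per mL, making about 20% extra for syringe losses. Keep them cold, mix gently before loading and inject promptly by your protocol's route. Since week four is the early end of the expected window, put the surplus into additional recipients, if your approval allows, to obtain more well-inflamed colons.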